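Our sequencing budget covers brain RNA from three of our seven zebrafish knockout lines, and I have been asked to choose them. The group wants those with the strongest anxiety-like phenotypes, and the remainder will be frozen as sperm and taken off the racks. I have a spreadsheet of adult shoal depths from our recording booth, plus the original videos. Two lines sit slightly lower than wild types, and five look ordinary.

If I rank this spreadsheet, I could retire our strongest line. A booth offers shelter, and a mutant that stays on the bottom when exposed can lose that behaviour entirely inside one. Steady wild types are no protection, as they may not respond to the surroundings either way.

Before anything leaves the racks, I will test all seven lines and their controls both in the booth and on an open table in mid-room. I will use fresh shoals of ten, one tank, one water depth and similar illumination. The spreadsheet gives me a starting variance for choosing shoal numbers.

For every third of the tank, I want the knockout-minus-control difference in each setting and the change between settings. Large effects in either setting make the shortlist. Any surface-dwelling that emerges in the booth gets its own category, since I cannot interpret it as low anxiety.

Masking is documented too narrowly for me to guess how many lines will move. Once I know, I will check the leading candidates for swimming weakness and seek independent alleles before we pay for sequencing.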